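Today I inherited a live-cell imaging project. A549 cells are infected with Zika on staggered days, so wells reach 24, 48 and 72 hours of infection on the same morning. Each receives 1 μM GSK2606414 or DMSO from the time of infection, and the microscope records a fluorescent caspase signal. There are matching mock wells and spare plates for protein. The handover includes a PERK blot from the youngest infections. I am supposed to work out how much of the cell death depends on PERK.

Although everything is harvested together, I have three ages of infection, and that blot covers only one. It is also the age at which the drug should look cleanest. By 48 and 72 hours, I should expect a partial loss of IRE1α phosphorylation as well. The evidence for that is narrow, so I need to measure it here.

I will lyse spare wells for every age and treatment and probe PERK, phospho-IRE1α, total IRE1α and a loading control. Loss of the upper PERK band will confirm inhibition. For IRE1α, I will take R as phospho over total and calculate 100 × (1 − R with drug / R with DMSO). I need at least three independent runs for a paired test on log ratios, and I will inspect the totals separately.

Could I just image an ATF4 or XBP1 reporter? No, those responses wane while the sensors are still phosphorylated.

If IRE1α drops, I will try a dose series without expecting a selective window. Failing that, I will report both sensors as affected and use PERK knockdown before assigning the late deaths.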